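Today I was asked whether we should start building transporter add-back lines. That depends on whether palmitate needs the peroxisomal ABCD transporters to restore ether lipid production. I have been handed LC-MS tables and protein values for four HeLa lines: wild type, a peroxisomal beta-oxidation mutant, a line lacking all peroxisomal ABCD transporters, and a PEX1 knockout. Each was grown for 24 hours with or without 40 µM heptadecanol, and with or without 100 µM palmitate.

A failed rescue in the transporter line means something only if my readout can see rescue. So above all, I must keep phosphatidylethanolamine (PE) apart from phosphatidylcholine (PC). In beta-oxidation mutants, palmitate returns ether PE labeling to nearly normal and leaves ether PC where it was. On PC alone, both lines could look unresponsive. A sum would dampen the fold recovery, and since wild-type ether PC falls substantially with palmitate, even an unrescued line could seem to catch up.

First, I'll take PE(O-39:7) as the deciding marker and PC(O-37:4) as the secondary one. I need both to be abundant and to accumulate over time, which may require a short time course. My fallbacks are the other main products among O-37:4, O-37:5, O-39:6 and O-39:7. Odd-chain diacyl lipids stay out, as they don't require peroxisomes.

Next, I'll compute (marker area / class standard area) × standard amount / mg protein, using PE(14:0/14:0) and PC(14:0/14:0). The units are arbitrary. From each labeled value, I'll subtract the unlabeled value for the same line and palmitate condition.

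Then I'll ask whether each mutant's own PE marker rises, and place its level against wild type with and without the supplement.

For checks, the PEX1 knockout should make almost nothing, and other labeled ether PEs should move with my marker. If palmitoyl diacyl PC goes up while other PCs go down, I'll suspect a composition shift before inhibition, though the cause is unsettled. Evidence for the split is limited to HeLa at one dose and time, so I'll plot both classes. I am also measuring only net incorporation, which says nothing about fatty alcohol supply.

If PE recovers in the beta-oxidation mutant but not in the transporter line, I'll recommend the add-backs. If neither recovers, I'll troubleshoot before drawing any conclusion about transport.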